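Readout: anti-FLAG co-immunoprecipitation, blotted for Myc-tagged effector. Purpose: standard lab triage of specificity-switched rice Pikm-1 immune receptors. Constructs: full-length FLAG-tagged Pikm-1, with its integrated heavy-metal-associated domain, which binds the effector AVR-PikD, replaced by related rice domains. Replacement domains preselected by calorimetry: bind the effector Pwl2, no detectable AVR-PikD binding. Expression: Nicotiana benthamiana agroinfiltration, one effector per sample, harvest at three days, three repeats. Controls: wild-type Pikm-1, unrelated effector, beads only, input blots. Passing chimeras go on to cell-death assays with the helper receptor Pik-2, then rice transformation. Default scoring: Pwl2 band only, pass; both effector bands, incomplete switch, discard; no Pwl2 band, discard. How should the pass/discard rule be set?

Let's see what each discard would have to mean. A missing Pwl2 band has to mean that the receptor fails to associate with Pwl2, and an AVR-PikD band has to mean that the old specificity survives.

The first seems reasonable for triage. Your inputs will expose poor expression, three repeats guard against a bad infiltration, and the effectors can't compete because they're in separate samples. You might lose a fast-dissociating interaction in the washes, but that's a tolerable screening cost.

The second bothers me more. The original binding domain has been removed, and its replacements showed no detectable AVR-PikD binding by calorimetry. So where would that band come from? It could be weak binding below the calorimeter's detection limit. But calorimetry tested the isolated domain, and you're pulling down the whole receptor, with its coiled-coil, nucleotide-binding and leucine-rich repeat regions. Knowing that the integrated domain binds AVR-PikD doesn't establish that nothing else in Pikm-1 associates with it. At agroinfiltration expression levels, a contact with that shared backbone, directly or through a plant protein, could give a band without triggering immunity.

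Would the controls catch that? Beads only and the unrelated effector reveal general stickiness, but both could be clean if the contact is specific to AVR-PikD. Wild-type Pikm-1 is positive either way. So the default rule could discard properly switched receptors, potentially all of them, since they share the backbone. A domain-deleted receptor might help locate the contact, but it wouldn't tell you whether a chimera responds to it. Your cell-death assay already can.

I'd therefore pass every chimera with a reproducible Pwl2 band above the negative controls, whether or not AVR-PikD also comes down, and discard for a missing Pwl2 band only when both proteins were adequately expressed. Then, with Pik-2, compare Pwl2, AVR-PikD and no effector, and take into rice the chimeras that trigger cell death with Pwl2 alone.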